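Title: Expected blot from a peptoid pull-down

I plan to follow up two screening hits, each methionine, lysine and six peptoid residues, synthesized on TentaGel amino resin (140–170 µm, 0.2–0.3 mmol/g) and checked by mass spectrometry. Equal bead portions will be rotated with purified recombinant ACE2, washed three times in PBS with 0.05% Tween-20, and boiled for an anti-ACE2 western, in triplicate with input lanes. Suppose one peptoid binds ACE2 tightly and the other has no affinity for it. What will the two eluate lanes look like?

Boiling releases whatever ACE2 remains after washing, so each lane reports retention by the whole bead. Could the resin itself hold enough to make the inactive peptoid look like a binder? TentaGel has a polystyrene core, but it is heavily grafted with polyethylene glycol, which adsorbs little protein, and three Tween washes remove most loosely attached material. Both samples also share the same resin, bead amount and methionine–lysine linker, so any residual sticking should be similar and would not create a difference between them.

A tight binder will retain ACE2 well through the washes, helped by the high density of peptoid on the surface, which favours rebinding. ACE2 is too large to reach much of the bead interior, but surface capture is ample for a western.

The tight binder's lane should therefore show a clear ACE2 band level with the input band, at roughly 90–120 kDa for a typical glycosylated ectodomain, depending on the construct. The other lane should be blank or much fainter in all three replicates.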